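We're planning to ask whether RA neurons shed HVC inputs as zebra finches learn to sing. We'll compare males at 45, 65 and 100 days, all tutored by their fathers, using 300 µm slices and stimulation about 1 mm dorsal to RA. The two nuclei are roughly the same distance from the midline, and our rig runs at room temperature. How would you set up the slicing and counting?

Start with the fact that you can count only those connections that remain continuous through your preparation. Knowing where two structures lie doesn't tell you the route between them, and a section that misses the route interrupts some fibers while leaving enough to give a respectable signal. To your amplifier, an HVC axon cut by the blade looks like one that the bird has withdrawn. Counts will err low, and if older brains lose more during slicing, you will see pruning that never occurred.

The obvious straight parasagittal cut reportedly preserves fewer HVC-to-RA connections than an oblique one, probably because the axons cross that plane. Make a platform sloping at about 26°, halve the brain at the midline, and glue each medial face to the slope with the dorsal edge downhill. Take the slice with the most RA, over 600 µm across, and the most incoming fibers.

The angle is only a lightly supported starting point. Test it against flat-cut opposite hemispheres in pilot birds, judging by maximal evoked current, which should increase without a change in single-fiber current if more axons survive. Then standardize the geometry.

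To count, hold cells at −70 mV with fast inhibition blocked. Measure single-fiber currents from successes at 25–75% failures, and divide each cell's maximal current by the single-fiber mean for its age, treating the answer as a lower bound.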